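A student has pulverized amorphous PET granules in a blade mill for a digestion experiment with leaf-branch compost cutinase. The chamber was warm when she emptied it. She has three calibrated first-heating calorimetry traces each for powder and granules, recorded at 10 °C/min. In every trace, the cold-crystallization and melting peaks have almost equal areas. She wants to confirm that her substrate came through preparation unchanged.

The warm chamber matters, because frictional heat probably helps turn digestible mobile amorphous PET into resistant rigid amorphous PET. To detect that change, consider how each signal arises.

The crystalline, mobile and rigid mass fractions satisfy Xc + MAF + RAF = 1.

Melting consumes both the original crystals and those formed during the scan. Subtracting cold crystallization therefore gives Xc = (ΔHm − |ΔHcc|)/(140 J/g). This fixes only the sum MAF + RAF, so her peak areas cannot exclude a transfer between them.

The glass transition supplies the missing equation. Only mobile chains gain freedom there, and wholly mobile PET gains 0.405 J/(g·K) in heat capacity. Hence MAF = ΔCp/0.405, leaving RAF = 1 − Xc − MAF.

Specific heat flow equals specific heat capacity times heating rate. Thus ΔCp is the gap in W/g between peak-free baselines, extrapolated to the transition midpoint, divided by 0.167 K/s.

She should accept the powder only if all three fractions match the granules. An error of 0.02 J/(g·K) moves MAF about five percentage points, so she must judge any loss against replicate scatter.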